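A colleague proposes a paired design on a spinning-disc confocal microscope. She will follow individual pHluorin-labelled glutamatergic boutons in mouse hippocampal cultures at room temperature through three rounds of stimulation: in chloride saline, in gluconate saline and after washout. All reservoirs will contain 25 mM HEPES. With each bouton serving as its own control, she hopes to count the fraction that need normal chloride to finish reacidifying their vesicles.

A quick tally would label boutons as needing normal chloride when they can finish without it. In gluconate, the HEPES present during endocytosis limits how far vesicles acidify, and 25 mM leaves them short. In chloride, the same amount permits full recovery. Pairing removes variation between boutons but leaves this interaction intact, and even a perfect washout would not expose it.

She should build two paired sequences. The first goes from chloride to gluconate and back, entirely in 5 mM HEPES. The second goes from chloride to methanesulfonate and back, entirely in 25 mM. Each solution must arrive before its stimulus so that vesicles are retrieved in it. She can then normalise each response to the end of stimulation and fit its final level. Both substitutes allow complete, slower reacidification.

I would reconsider a chloride requirement if the signal stayed elevated with both, and she also confirmed normal vesicle retrieval and comparable free calcium. Short of that result, she should drop the count of failing boutons and assign only the shared slowing to chloride.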